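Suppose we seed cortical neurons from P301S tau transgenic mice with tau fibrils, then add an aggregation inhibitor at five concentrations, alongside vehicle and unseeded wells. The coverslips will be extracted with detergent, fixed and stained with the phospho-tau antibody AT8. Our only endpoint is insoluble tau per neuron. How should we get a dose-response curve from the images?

AT8 signal comes from both extractable and insoluble tau, and detergent leaves the latter. In seeded P301S cultures, extraction can therefore hide diffuse staining in neurons without inclusions. That matters when those neurons serve as healthy controls, a design that needs a pilot with and without extraction, since labs' results differ.

Here the endpoint is insoluble tau, so what survives extraction is exactly what we want, and no cell is presumed healthy. Extract as planned, confirm seeding against the unseeded wells, and plot AT8 signal per neuron against inhibitor concentration.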